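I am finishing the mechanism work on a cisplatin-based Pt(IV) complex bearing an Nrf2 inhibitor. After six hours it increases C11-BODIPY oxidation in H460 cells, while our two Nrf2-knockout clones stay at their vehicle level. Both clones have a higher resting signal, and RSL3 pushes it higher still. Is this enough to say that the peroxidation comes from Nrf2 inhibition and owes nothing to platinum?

Not yet, because your clones may be seeing less active drug. The complex releases its payloads only when reduced. Losing Nrf2 can lower SLC7A11, and restricted cystine import can slow that reduction. The same deletion could thus raise the resting signal and leave your complex intact. RSL3 shows only that the assay has room to rise.

1. Give all three lines vehicle, complex, free cisplatin, free inhibitor, and cisplatin plus inhibitor at matched doses. An inhibitor-free Pt(IV) analogue cannot stand in for cisplatin, since it needs reducing too. If cisplatin works in the clones and the complex fails, suspect uptake or activation.

2. Record absolute glutathione with and without treatment, calculating depletion as 1 − treated/vehicle. Show peroxidation baselines beside fold changes. This is context only. Protein cysteines can reduce Pt(IV) in cells, so low glutathione does not prove poor activation, and normal glutathione does not exclude it.

3. Put most of your effort into uptake and release, which decide the question. In each line, measure total cellular platinum, then intact complex and freed inhibitor by LC-MS. DNA-bound platinum divided by total platinum is an alternative release measure. Sample at, say, 2, 6 and 24 hours, since activation may just be late.

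4. Add Nrf2-overexpressing cells to test the target without starving activation. A smaller but surviving response suggests partial dependence.

5. Labs disagree about what reduces these drugs, so check yours. Deplete parental glutathione with buthionine sulfoximine and repeat step 3, as viability will not report activation.

Lower release at similar uptake means impaired activation. If both match across lines, your RSL3 control lets you read the lost response as support for Nrf2 dependence. Even then platinum may matter, and an inhibitor that lowers Nrf2 targets without raising peroxidation alone is a possible platinum sensitizer. For now, write only that the response is absent in the clones.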